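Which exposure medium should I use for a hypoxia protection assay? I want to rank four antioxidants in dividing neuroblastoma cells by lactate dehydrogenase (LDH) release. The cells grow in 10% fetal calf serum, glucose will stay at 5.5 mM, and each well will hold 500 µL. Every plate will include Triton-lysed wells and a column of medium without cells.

The usual objection to growth medium is that serum contains LDH, but your cell-free column lets you subtract that.

The bigger issue is that this choice sets how hard the cells work while they are deprived. Whenever a resource is only partly withdrawn, damage depends on how fast it is being used. Here glycolysis still supplies some ATP, while serum drives costly protein synthesis. That is probably why neuroblastoma cells without serum can escape hypoxic injury almost entirely. All four antioxidants would then look no better than vehicle.

So keep the full 10% serum, don't starve the cells beforehand, and don't assume that a lower percentage will do. Gas fresh complete medium with 95% N₂/5% CO₂ for about 15 hours, and add it with the compounds just before exposure. Include 5 µg/mL cycloheximide, which should protect by slowing translation.

Reports are mixed: this comes from a single line, and some non-neuronal tumour cells respond the opposite way. Check yours first with and without serum at 24, 48 and 72 hours, against matched normoxic plates.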